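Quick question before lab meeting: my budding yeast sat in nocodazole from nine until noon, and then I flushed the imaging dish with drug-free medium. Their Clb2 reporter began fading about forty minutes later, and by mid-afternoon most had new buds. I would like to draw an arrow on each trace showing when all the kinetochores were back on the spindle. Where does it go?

Most people would put it where Clb2 starts fading, but that marks only APC/C activation. After a long arrest, perhaps half or more of the cells that clear Clb2 start while the checkpoint is still signalling, despite the washout. They can rebud too.

For today, label the arrow "APC/C activation, attachment unknown" and say that slippage may predominate. Next time, image Mad2-GFP with Clb2-mCherry from G1. If the Mad2 spot score at degradation onset exceeds 1.1 times the highest G1 score, call that cell a slipper.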